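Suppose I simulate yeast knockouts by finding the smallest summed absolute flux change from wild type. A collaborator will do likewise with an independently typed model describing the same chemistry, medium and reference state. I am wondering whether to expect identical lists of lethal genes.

The natural first move is to match solver settings and expect agreement. Yet our lists can differ. Doubling a reaction's coefficients halves its flux and its weight in the sum, and such rescaling can switch yeast lethality predictions.

I'll multiply several competing reactions by different factors, divide their bounds and reference fluxes likewise, and compare growth ranges at the optimum. For results we can share regardless of scaling, I'll minimize summed absolute changes in metabolite turnover, each internal metabolite's total production, where the factors cancel.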